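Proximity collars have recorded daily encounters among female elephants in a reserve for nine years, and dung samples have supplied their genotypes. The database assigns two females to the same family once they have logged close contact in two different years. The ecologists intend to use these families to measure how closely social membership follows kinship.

A pair's count of contact years can only increase. Hence links persist, and converging or intermittently meeting families fuse on paper through numerous connections. Their pooled relatedness averages in cross-family pairs, falling if those are less related.

Recovering the families therefore requires restoring time. For each year, compute 2x/(a+b), with x days in contact and a and b days each collar worked. Find modules, taking modularity above about 0.3 as suggestive, and track contact between them. Sustained convergence implies two original families, kept separate with a merger date. Fluctuation implies one subdivided family. The boundary is unvalidated, so estimate kinship under each.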